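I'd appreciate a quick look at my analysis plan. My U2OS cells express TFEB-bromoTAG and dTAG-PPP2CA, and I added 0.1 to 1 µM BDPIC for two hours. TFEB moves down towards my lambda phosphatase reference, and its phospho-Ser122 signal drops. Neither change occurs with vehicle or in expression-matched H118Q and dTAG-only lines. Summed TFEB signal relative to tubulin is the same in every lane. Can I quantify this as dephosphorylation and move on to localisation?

Yes, go ahead. A falling phospho-signal misleads when the compound removes the target protein, as chloroalkane Halo-dTAG bridges can do to TFEB-Halo. In that situation the band fades without moving, even in cells lacking active recruited enzyme. Your total TFEB is constant with a non-covalent bridge, so depletion does not explain your result, and there is no reason to change tags.

Use ordinary densitometry. Subtract background from unsaturated images, divide phospho-Ser122 by the whole TFEB signal in each lane, and express that ratio relative to vehicle. The fractional decrease at the site is 1 minus the treated ratio divided by the vehicle ratio. Plot independent replicates against concentration and show the mobility shift beside the graph. Include your two control lines, since they establish that the response needs catalytic activity as well as compound.

For localisation, take the lowest concentration that gives a clear shift and keep your two-hour treatment. Stain for TFEB, outline nuclei with a DNA dye, and compare nuclear-to-cytoplasmic intensity with vehicle. If you later want to claim gene activation, measure transcripts too, because nuclear entry does not guarantee it.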